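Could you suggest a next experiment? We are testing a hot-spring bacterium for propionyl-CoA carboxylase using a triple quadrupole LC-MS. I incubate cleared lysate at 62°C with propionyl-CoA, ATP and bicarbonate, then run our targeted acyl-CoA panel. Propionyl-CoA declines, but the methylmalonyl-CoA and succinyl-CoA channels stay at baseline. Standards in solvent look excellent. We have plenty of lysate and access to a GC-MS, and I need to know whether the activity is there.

Look first for free methylmalonate, made from [¹³C]bicarbonate. In hot lysate, methylmalonyl-CoA can hydrolyze too quickly to accumulate, and an acyl-CoA panel misses the released acid however sensitive the instrument is. Adding succinate alone would not solve this, because the thioester may be cleaved before the mutase reaches it.

1. Incubate lysate at 62°C in 100 mM Tris, pH 7.8, with 1 mM propionyl-CoA, 40 mM NaH¹³CO₃, and 5 mM each of ATP, MgCl₂ and dithioerythritol. Include one reaction without ATP and another without propionyl-CoA.
2. Stop portions at 0, 5 and 10 minutes and dry them under nitrogen. Keep them away from hot acid, which can decarboxylate your product.
3. Add equal volumes of MTBSTFA and anhydrous acetonitrile, heat for 30 minutes at 70°C, and inject on the GC-MS.
4. Integrate methylmalonate's [M−57]⁺ ions at m/z 289 and 290. Succinate has the same mass, so establish both retention times with standards.
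5. Calculate the labeled signal as area(290) − r × area(289). Here r is the 290/289 ratio of unlabeled standard, about 0.24.

A corrected signal that rises with time and requires both ATP and propionyl-CoA supports carboxylase activity. It becomes a rate only after you calibrate recovery and account for remaining thioester and downstream products.

Experience with this approach is limited, so use your LC-MS to check the explanation. Spike authentic methylmalonyl-CoA into lysate at 62°C and fit its decay to obtain the first-order constant k. With steady production, the fraction still present as thioester at time t is (1 − exp(−kt))/(kt). A half-life of one minute would leave only about a seventh after ten minutes.

If the spike persists, your panel is adequate and the empty channel has another cause. If it vanishes without giving methylmalonate, turn to downstream products.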